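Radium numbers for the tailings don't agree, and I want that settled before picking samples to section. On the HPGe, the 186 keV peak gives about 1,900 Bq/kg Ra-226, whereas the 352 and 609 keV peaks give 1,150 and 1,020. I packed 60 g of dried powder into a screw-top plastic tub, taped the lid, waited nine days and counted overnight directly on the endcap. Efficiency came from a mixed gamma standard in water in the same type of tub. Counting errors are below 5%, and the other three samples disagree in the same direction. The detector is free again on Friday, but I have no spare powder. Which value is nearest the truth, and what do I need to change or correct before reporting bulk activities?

The 352 keV result, 1,150 Bq/kg, is probably nearest, though somewhat low. I would work through these in order:

1. Correct the 186 keV peak for U-235. With natural uranium in equilibrium, radium supplies only about 57% of it, which turns 1,900 into roughly 1,090. Tailings may have lost their uranium, so check the 63 and 1,001 keV peaks in your existing spectra, then subtract 0.75 times the U-238 activity. About 1,000 Bq/kg of U-238 would explain the gap.

2. Reseal against radon loss, because taped tubs leak. If little uranium shows, this becomes the main suspect and the truth could be much nearer 1,900. Transfer the same powder today to a full, radon-tight container, or heat-seal a full tub tightly in aluminum laminate. Use Friday for the uranium check and an early ingrowth point, then recount after three to four weeks.

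3. Reduce coincidence summing, which probably explains why 609 keV reads below 352. Count about 10 cm from the endcap and recalibrate there, or rely on 295 and 352 keV.

4. Match the standard's fill height and correct for self-absorption, especially at 63 keV.

A reference ore such as IAEA RGU-1, packed and sealed identically, largely cancels the summing and geometry errors. Meanwhile, the 352 keV values should be adequate for ranking similar tailings for sectioning.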